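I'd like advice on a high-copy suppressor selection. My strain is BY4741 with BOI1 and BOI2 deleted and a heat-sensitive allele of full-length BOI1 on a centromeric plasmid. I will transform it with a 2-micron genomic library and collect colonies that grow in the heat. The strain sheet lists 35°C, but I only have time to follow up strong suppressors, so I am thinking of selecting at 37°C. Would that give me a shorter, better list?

Stay at 35°C. In your background, some plasmid-borne full-length BOI1 mutants grow at 26°C, fail at 35°C and grow quite well at 37°C. If yours is one of them, the extra two degrees will let unsuppressed cells form colonies, and your list will fill with irrelevant plasmids.

First spot identical serial dilutions of the mutant and its parent on matched plates, and incubate them for two days at measured temperatures of 35°C and 37°C. Confirm that the mutant fails at 35°C. Clearly better growth at 37°C, with the parent growing well at both, shows that your allele has the reversed response.

Then grow the cells for transformation at 26°C and select at 35°C, with an empty-vector transformation alongside. Check the temperature on the shelf you use, because a plate that runs warm could mimic rescue.

Retest each candidate at 35°C on the same plate as the empty-vector control. Follow up the plasmids that give the best growth on plates where that control fails.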